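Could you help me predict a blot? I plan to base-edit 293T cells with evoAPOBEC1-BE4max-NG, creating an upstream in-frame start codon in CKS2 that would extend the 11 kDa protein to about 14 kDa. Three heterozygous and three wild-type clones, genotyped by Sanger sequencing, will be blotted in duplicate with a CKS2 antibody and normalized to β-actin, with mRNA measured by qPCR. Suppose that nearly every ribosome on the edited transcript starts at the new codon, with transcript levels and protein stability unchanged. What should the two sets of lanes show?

The prediction follows from treating each allele separately. Unedited transcripts still make the 11 kDa protein. On edited transcripts, nearly all ribosomes start upstream and read through the original start codon, so they make the 14 kDa form instead. That form retains the normal sequence and should be recognized on a denaturing blot, unless your antibody specifically requires the original free N terminus.

Antibody cross-reaction is worth considering. An unrelated protein would appear in both sets of lanes, so it is very unlikely to mimic a new band of the predicted size in all three edited clones and none of the controls. The more credible candidate is the close paralogue CKS1B, which would run near normal CKS2. If recognized, it would add to the lower band and soften its apparent decrease, without changing the pattern. Check the antibody's specificity before treating the band ratio as exact.

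Copy number also affects that ratio. Because 293T cells are roughly triploid, a heterozygous clone may have one or two of three copies edited. The extended form would then be about a third or two thirds of the total, and your Sanger peak heights will give a rough indication of which applies.

You should see a single band at about 11 kDa in the wild-type lanes, and two bands, at about 11 and 14 kDa, in the heterozygous lanes. The lower band should fall to roughly half its wild-type intensity, or in line with the unedited allele fraction, with the upper band making up the difference. Their sum relative to β-actin should be about the same as wild type, assuming similar overall initiation, and qPCR should show no change. A Tris-tricine or high-percentage gel and a 0.2 μm membrane will resolve and retain both forms.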